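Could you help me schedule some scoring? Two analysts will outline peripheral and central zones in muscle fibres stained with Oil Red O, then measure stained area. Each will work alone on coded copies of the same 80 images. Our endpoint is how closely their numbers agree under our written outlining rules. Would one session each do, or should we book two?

You needn't fear that they will influence each other, since they work separately on coded files. Dividing fibres into zones is more interesting, because a stain that sees locations unequally can create regional differences. Oil Red O can exaggerate the peripheral share of triglyceride and miss central depletion, possibly through background and membrane staining.

That misleads when the numbers are read as biology, however. Your analysts receive identical pixels, distortion included, and you ask only whether they extract the same values.

Keep the images you planned to use. One session each will measure agreement between analysts, so book a second only if you also want each person's repeatability. Shuffle the order, and report the mean difference and limits of agreement for each zone.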